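When is identical treatment unfair? I've been reading about sensors that detect a molecule when a DNA strand refolds around it. Their signal can vanish at one temperature although binding continues, probably because the free strand's shape changes. A screen at that temperature discards a usable strand.

Likewise, lung cells taken from tissue need supporting fibroblasts, but those helpers make stem-cell-derived lung cells lose their identity markers. Growing both with helpers understates their resemblance. In each case, the common condition disadvantages one candidate.

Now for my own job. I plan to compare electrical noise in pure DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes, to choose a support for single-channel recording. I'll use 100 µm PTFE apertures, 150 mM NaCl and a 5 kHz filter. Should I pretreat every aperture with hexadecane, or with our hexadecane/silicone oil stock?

Again I have unlike candidates and one setting, which may suit them unequally. The oil corresponds to the temperature or the helpers. If it spoils the hybrid's seal, the leak could add noise, and I'd reject a good support.

Analogy can't pick the oil, but a qualitative report does: the hybrid leaks with the silicone mixture and seals with hexadecane alone. DPhPC takes either, so unlike the lung cells, my membranes can share a condition.

I'll use silicone-free chambers and films, apply 4% v/v hexadecane in pentane for both, and wait two minutes. Before comparing noise, I'll check capacitance and look for leaks below 0.1 nS.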